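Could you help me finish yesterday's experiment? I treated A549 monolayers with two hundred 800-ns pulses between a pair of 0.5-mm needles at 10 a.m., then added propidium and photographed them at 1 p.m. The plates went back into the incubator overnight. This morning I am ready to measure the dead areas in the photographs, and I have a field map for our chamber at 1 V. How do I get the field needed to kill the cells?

Go ahead with those photographs. Detachment and regrowth can inflate thresholds when lesions are imaged the next day, but yours were recorded at three hours. Cathode bubbling mainly concerns pulses of around 100 µs upward, far longer than yours.

Locate the border sideways from the anode center, at 90 degrees to the line between needles. Read your map there, about 5 µm above the bottom, and multiply by your applied voltage. Other groups have had mixed results with this approach, so confirm that a second voltage gives the same threshold.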